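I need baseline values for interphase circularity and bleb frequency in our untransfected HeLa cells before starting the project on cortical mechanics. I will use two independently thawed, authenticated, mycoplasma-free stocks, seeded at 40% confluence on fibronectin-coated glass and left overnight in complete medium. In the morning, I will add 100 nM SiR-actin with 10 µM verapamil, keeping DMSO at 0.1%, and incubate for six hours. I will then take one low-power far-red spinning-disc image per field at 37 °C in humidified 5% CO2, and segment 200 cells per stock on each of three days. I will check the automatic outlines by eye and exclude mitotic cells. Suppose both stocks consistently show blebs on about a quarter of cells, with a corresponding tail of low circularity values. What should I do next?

Blebs on a quarter of interphase cells seem high to me for HeLa spread overnight on fibronectin. Two authenticated, mycoplasma-free stocks make a peculiar or infected culture unlikely. Mitotic cells are excluded, temperature and CO2 are controlled, and checking the outlines should catch gross segmentation errors. One low-power far-red exposure leaves little opportunity for light to cause the blebs recorded in that same image. The circularity tail is not independent confirmation, though, because blebs themselves lengthen the perimeter.

Both stocks share six hours in the staining mixture. DMSO at 0.1% is usually well tolerated. SiR-actin is derived from jasplakinolide and can stabilise filaments, although 100 nM is a conservative concentration. Verapamil is included to inhibit dye efflux, but at 10 µM it can also affect calcium and potassium channels, and as a lipophilic weak base it accumulates in acidic compartments. By reducing efflux, it also raises the intracellular probe concentration, so the low nominal dose is less reassuring than it appears.

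Blebbing depends on the balance between contractile pressure and attachment of the membrane to the cortex. Altered actin turnover or ion handling could shift that balance, and would do so reproducibly in both stocks on all three days. My baseline would then describe drug-treated cells. Later perturbations might look weaker or stronger because they were acting on an already altered cortex. I cannot tell which compound would be responsible, and some HeLa cultures do bleb spontaneously, so this remains a serious possibility rather than a diagnosis.

Before adopting the values, I will compare sister dishes given DMSO alone, verapamil alone, SiR-actin alone or both for six hours, with solvent matched throughout. I will score them blind by phase contrast or DIC, so that detecting a bleb does not depend on the stain. If all four agree, I can keep the baseline. If the treated cells differ, I will take my baseline from unstained cells and use transmitted light for shape measurements in the project.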